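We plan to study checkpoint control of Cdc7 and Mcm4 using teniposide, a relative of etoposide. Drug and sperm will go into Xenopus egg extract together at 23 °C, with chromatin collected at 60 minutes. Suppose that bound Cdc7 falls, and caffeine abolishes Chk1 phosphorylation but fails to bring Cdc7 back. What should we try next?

Most people would blame the caffeine, but losing Chk1 phosphorylation would show that it works. Consider instead what else your drug can reach, since disturbing a second process can inflate the apparent role of the first. In sea urchin embryos, slightly too much of the BMP inhibitor Smad6 also silences Nodal targets, probably through shared machinery, exaggerating the effect of BMP loss.

Your second process may be nuclear assembly. Etoposide given with sperm can trap topoisomerase II during decondensation, stunting nuclei and reducing Cdc7 regardless of the checkpoint. Even caffeine-reversible Mcm4 dephosphorylation then overstates the checkpoint's power, because it probably also requires losing the usual Cdc7 surplus.

Reports on etoposide differ, and teniposide needs its own test. Add it at 0, 15 and 30 minutes, with and without 5 mM caffeine, and compare nuclear size, Cdc7 and Mcm4. If waiting preserves nuclei and Cdc7 while Chk1 still responds, adopt the 30-minute addition.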